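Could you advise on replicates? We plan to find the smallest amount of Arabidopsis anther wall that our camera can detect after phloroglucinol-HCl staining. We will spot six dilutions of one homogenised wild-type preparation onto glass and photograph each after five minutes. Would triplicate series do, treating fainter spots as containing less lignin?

You are letting one reactive group represent an entire polymer. That misleads when samples differ in how much of that group the polymer carries, because a chemical change then resembles a loss.

Phloroglucinol mainly detects coniferaldehyde residues, which is probably why mutant anthers can lose nearly all staining yet retain lignin autofluorescence. They can even open normally, shedding poorly because their pollen aborts. With a mutant, you would have to inspect opening and contents before suggesting impaired dehiscence, even after complementation.

Your spots, however, all come from one preparation. Dilution changes the amount of lignin and leaves its composition alone, so your reading is sound.

Go ahead with three separately pipetted series and reagent blanks. Keep the suspension mixed, hold spot area and exposure constant, and report the smallest amount of this preparation that consistently stands above the blank.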